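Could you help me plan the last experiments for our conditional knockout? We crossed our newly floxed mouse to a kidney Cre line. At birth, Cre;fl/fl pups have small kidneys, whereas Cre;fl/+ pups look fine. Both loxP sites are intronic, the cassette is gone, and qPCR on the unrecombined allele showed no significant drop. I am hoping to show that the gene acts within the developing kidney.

Make Cre-negative fl/fl pups your priority. An allele can pass all your checks and still produce almost no protein anywhere, which would give exactly the difference you see. Measure their kidneys and stain for the protein beside stage-matched wild types and your two existing groups. If size and protein are normal, you can attribute the defect to deletion in the Cre lineage. If size is intermediate, only the additional reduction belongs to Cre. If they resemble your mutants, describe a constitutive hypomorph and leave the site of action open.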